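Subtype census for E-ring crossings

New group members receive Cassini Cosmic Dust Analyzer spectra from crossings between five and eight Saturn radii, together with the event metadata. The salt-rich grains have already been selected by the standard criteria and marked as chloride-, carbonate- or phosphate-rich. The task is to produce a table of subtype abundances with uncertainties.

1. Mark each event as impact- or ion-triggered, and tabulate by subtype. Ion triggering usually removes Na⁺, without which phosphate grains apparently miss the salt-rich class. The other subtypes keep their identifying clusters.

2. Calculate the impact-triggered share, f. To assess coincidence, evaluate f^k if all k phosphate events are impact-triggered, or the binomial tail if most are.

3. If the association is strong, build the entire table, including ratios, from the N impact-triggered spectra. This is the essential step. They typically form about a third of the class, so using everything probably understates phosphate nearly threefold, however good the signal.

4. Report p = k/N, counting k within that subset, with standard error √[p(1−p)/N]. Use an exact binomial interval for small counts, where the standard error is a poor guide.

5. Check your conclusions against the unrestricted fraction too, because restriction overcorrects if phosphate grains favour impact triggering.

6. Reclassify complete spectra cropped just after Na⁺, and search ion-triggered spectra outside the class for phosphate peaks at 125, 165 and 187 u. The explanation rests on few events and needs these checks.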